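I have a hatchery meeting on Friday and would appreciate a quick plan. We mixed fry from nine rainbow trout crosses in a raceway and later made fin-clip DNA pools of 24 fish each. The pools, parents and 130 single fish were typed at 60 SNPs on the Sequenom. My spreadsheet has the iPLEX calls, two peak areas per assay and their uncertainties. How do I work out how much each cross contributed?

Raw area ratios would count baseline noise as alleles, potentially crediting absent crosses. Use area minus uncertainty for both peaks (x for A, y for B), which can pull homozygotes together with little heterozygote movement. Discard sums under about 3, zero negatives, and take p = atan2(y, x)/(π/2).

Before fitting contributions, interpolate each pool between that SNP's three genotype means from single fish, representing frequencies 0, 0.5 and 1, clamping outside them. Balancing heterozygotes alone cannot rescue a BB cluster at 0.8.

Evidence for subtraction is thin, so confirm that plotted clusters narrow and rare alleles survive.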